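A protein chemist who sees one 50 kDa band naturally assumes that an antibody Fab preparation is pure. However, its heavy chains can pair with each other instead of with light chains, forming an inactive dimer that runs in the same place. Intact mass spectrometry distinguishes them.

An enzymologist may likewise take an unmoved anion-exchange peak for unreacted substrate. When a short chain gains neutral and charged units alternately, their opposing effects can leave retention unchanged, although a dense gel can reveal the growth. In each case, species that coincide in one measurement must be told apart by another, with standards for comparison.

**Worked case**

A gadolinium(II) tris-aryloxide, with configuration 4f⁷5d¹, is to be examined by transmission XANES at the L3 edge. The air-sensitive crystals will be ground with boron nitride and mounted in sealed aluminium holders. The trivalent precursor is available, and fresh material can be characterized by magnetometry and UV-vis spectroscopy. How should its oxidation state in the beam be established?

The customary indicator would be the energy of the white line, the strongest absorption peak. Like band position or retention, it works only if the candidates separate. A 5d electron has little influence on the 2p core, so these two states will probably lie within about 1 eV. Successfully reduced material could then be mistaken for trivalent, just as extended chains are mistaken for substrate.

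A second instrument cannot fully solve this, because the evidence must describe the sample during exposure. The spectrum itself offers a candidate. In tris-cyclopentadienyl complexes, a second-derivative minimum 2–3 eV below the trivalent white line vanishes on reduction to 4fⁿ5d¹. Its origin is tentative, so transfer to aryloxides cannot be assumed.

Record the precursor, freshly verified divalent material and a 1:1 mixture with a simultaneous foil, using an unfocused beam, vacuum and at most 100 K. Calculate second derivatives identically. A valid fingerprint should be distinct in the precursor, diminished in the mixture and missing from the reduced material. If so, use its continued absence as a qualitative integrity check. If the precursor itself lacks the minimum, its absence from the sample proves nothing.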